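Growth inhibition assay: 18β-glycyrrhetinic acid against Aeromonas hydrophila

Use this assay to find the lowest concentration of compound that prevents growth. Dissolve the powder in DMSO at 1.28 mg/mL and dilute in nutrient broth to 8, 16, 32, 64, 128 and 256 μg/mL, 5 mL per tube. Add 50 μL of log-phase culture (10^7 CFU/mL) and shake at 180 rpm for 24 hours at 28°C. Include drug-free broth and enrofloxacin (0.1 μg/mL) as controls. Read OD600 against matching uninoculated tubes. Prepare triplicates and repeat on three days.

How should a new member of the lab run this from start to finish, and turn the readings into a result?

The compound enters the broth with its solvent. From a 1.28 mg/mL stock, 256 μg/mL requires 1 mL of stock per 5 mL tube, giving 20% DMSO. The next tubes contain 10%, 5% and 2.5%. Around 5% can slow growth, and 10–20% may prevent it outright, so even an inactive compound could show an MIC of 128 or 256 μg/mL. Neither drug-free broth nor uninoculated blanks would reveal this.

Once diluted, this hydrophobic acid may also precipitate or stick to the tube, lowering the dissolved dose and adding turbidity. That is plausible at the upper concentrations. Matched blanks correct the scattering approximately, but cannot restore the dose.

The stock therefore needs changing first. Prepare 25.6 mg/mL in DMSO, confirm that it dissolves, and make twofold dilutions in DMSO down to 0.8 mg/mL. Add 50 μL of each to 4.90 mL of broth, then 50 μL of culture, giving 8–256 μg/mL, 1% DMSO and 10^5 CFU/mL. Include a 1% DMSO growth control, drug-free broth, enrofloxacin and matching uninoculated tubes, in triplicate on three days. Shake at 180 rpm and 28°C for 24 hours, note any precipitate, and read OD600. Calculate percentage inhibition as 100 × (1 − blank-corrected test OD / blank-corrected DMSO control OD). Provided the DMSO control grows normally and enrofloxacin inhibits, report the MIC as the lowest concentration with no visible growth and OD near its blank, giving the median and range across days. Resolve cloudy precipitated tubes by plate counts. If all concentrations permit growth, report greater than 256 μg/mL, noting any solubility limit.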